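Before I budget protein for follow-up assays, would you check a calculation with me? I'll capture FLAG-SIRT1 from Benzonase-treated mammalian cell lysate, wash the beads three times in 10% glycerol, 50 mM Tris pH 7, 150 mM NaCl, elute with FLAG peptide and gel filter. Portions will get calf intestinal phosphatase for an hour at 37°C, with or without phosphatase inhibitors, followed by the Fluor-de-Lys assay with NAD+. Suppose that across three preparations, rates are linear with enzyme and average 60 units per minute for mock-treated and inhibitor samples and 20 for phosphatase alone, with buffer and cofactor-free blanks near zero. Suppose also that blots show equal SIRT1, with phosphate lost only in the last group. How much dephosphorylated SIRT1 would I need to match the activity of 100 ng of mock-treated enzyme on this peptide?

Those are mild washes, and Fluor-de-Lys substrates can also be deacetylated by the zinc-dependent HDACs, so my first thought is whether one of those could have come along with your SIRT1. But they don't need NAD+, so they would show up in the cofactor-free blanks, and yours are near zero. That leaves them no meaningful share of either the 60 or the 20. The inhibitor samples also stay at 60, and the blots show equal SIRT1 with phosphate lost only where activity falls, so I'm comfortable attributing the drop to dephosphorylation.

Then it's just the ratio. The dephosphorylated enzyme has 20/60, or one third, of the activity per nanogram, and because rates are linear with enzyme, you can scale directly: 100 ng × 60/20 = 300 ng.

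So budget about 300 ng of dephosphorylated SIRT1 for each reaction that needs to match 100 ng of mock-treated enzyme, at the same peptide and NAD+ concentrations. That comes to 3 µg per ten reactions, plus your usual pipetting allowance.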